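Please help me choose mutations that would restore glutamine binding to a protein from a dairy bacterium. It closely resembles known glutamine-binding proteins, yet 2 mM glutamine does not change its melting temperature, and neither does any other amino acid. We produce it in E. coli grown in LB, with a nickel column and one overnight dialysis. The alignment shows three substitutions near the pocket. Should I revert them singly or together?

First establish that there is any binding to restore. Your wild type may already be loaded with an amino acid from the culture. In that case, a mutation that weakens binding could let the protein purify empty and show a shift, which you would mistake for a gain of function.

Give the wild type four consecutive dialyses with vigorous mixing, since released ligand is readily recaptured. Then rerun your amino acid panel at 2 mM with 20–40 µM protein. Do not skip this on the theoretical ground that so much glutamine must stabilise even a filled protein. Exhaustive dialysis can turn an absent shift into one near 10 °C.

If a shift of at least 2 °C appears, measure affinity and stoichiometry by calorimetry. With n well below one, strip further and see whether it rises. If the panel remains flat, denature in 6 M guanidine hydrochloride, refold over two dialyses, filter, verify cooperative melting and screen again.

How often retained ligand explains such results is uncertain. Order mutants only after this test, and strip them in the same way.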